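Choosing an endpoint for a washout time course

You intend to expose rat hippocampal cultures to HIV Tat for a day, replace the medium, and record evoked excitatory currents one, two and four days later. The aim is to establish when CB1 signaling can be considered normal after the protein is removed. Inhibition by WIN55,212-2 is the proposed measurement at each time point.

WIN may signal recovery when none has occurred. After a day with one form of Tat, and possibly others, these synapses already have a normal WIN curve despite weakened 2-AG and THC responses. This varies between labs, so confirm the deficit before washout. At each time point, compare treated cultures with age-matched controls using THC (0.1–1 µM, 0.1 Hz stimulation) and a 2-AG curve (0.5 Hz) reaching past both 0.4 and 1.6 µM. One saturating dose can conceal the shift. Score recovery at the first time point when both match controls.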